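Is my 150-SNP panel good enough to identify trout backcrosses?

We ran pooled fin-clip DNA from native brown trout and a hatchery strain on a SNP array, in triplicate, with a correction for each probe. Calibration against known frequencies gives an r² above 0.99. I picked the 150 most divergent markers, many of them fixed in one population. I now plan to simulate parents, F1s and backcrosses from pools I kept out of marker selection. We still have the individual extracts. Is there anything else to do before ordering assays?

Yes. Simulating directly from those frequencies can overstate your power, because pools can make populations look more different than they are. Random error adds roughly its variance, divided by between-population heterozygosity, to Fst. Rare shared alleles probably also go undetected, with estimates clipped to 0 or 1, so some of your fixed markers may only look diagnostic. A high r² can conceal errors of several percentage points, and your reserved pools have the same measurement problems.

1. Genotype individually the fish from some pools, preferably fish not used for probe calibration. Calculate Fst against the same comparison population using first the pooled estimates and then the genotypes. The difference is your inflation. Do this genome-wide and for the panel.

2. Replace pooled frequencies of 0 with ε and 1 with 1 − ε. Start at 0.025, then refine ε using the true frequencies of alleles your pools scored as absent.

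3. For each resulting frequency f, draw from Beta(kf, k(1 − f)), starting with k = 200. Keep the first draw that is closer than f to the other parental population's frequency. Accepting draws in both directions would just add noise. Adjust every population estimated even partly from pools, and leave any typed entirely individually alone.

4. Recalculate panel Fst between the simulated parents. Aim for a drop at least as large as the panel inflation you measured, lowering k if necessary. Then generate and classify your hybrids.

5. Repeat with populations that had no role in choosing the SNPs, since marker selection brings its own optimism.

Inflation on the order of a tenth of Fst is plausible, but the evidence is narrow and degraded DNA may do worse, so rely on step 1. This is a conservative heuristic, checked only with simulated hybrids. Don't publish the adjusted frequencies as unbiased estimates.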